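Reading hastily, I would take T cells that don't multiply against a tumour to be useless against it. Yet some kill it perfectly well. Division possibly needs extra stimulation that the tumour supplies poorly, and a screen based on division throws good receptors away.

Similarly, a dead relative of the protease cathepsin B can cut substrates once its catalytic cysteine is restored, yet fail to take up the usual labelling probe, possibly because other substitutions alter binding. Each test asks for a second accomplishment, so its negatives include real positives.

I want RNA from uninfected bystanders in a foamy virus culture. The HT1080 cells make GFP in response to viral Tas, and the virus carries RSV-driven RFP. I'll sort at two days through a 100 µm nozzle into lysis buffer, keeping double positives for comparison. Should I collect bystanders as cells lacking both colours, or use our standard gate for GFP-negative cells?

The standard gate defines a population by the absence of a downstream response. Such a population inherits everything that began the process and stopped short. Infection here is the killing or the cleavage, and GFP is the division or the labelling, since it also requires Tas expression from a weak internal promoter. Cells with silent or defective genomes would enter my bystander tube, and I might attribute their transcripts to signals from neighbours. Unlike a receptor candidate, a lysed cell can't be retested, so the distinction has to be made at the sorter.

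The size of the problem is a fact about this virus. At two days, only about one constitutively marked cell in ten is green, so the standard gate admits about nine tenths of the marked cells. A Tas-linked RFP would hide them too, but my RSV-driven one reveals them. I'll set both thresholds on unexposed cells, allow ten red cells for each double positive wanted, and collect as bystanders only cells lacking both colours.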